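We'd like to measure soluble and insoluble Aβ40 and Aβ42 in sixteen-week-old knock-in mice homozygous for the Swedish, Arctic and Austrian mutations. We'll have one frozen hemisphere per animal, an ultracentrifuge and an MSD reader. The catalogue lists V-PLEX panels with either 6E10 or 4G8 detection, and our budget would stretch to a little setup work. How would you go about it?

You're measuring a variant protein, and the variation falls where one candidate antibody binds. It's tempting to eliminate that candidate on paper. But binding can survive a substitution, and an assay's reach also depends on its background and the target forms in the sample.

In your mice, the Arctic residue sits inside the 4G8 epitope and outside that of 6E10. Choosing on that basis could cost you sensitivity at an age when there is little amyloid to measure.

The reported ranking in brains like yours actually favours 4G8. Nobody has established why or by how much, and it comes from one laboratory, so spend your setup money on both kits.

Homogenize in Tris-buffered saline, spin at 100,000 g for an hour, and extract the pellet in 5 M guanidine for three hours. Titrate identical pools on each kit, beginning with undiluted supernatant and 1:20 guanidine extract, the latter against standards containing 250 mM guanidine. For each peptide, prefer the kit that tolerates most dilution while retaining linearity and spike recovery. For absolute amounts, add Arctic peptide standards, because a sensitive kit can still read low.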